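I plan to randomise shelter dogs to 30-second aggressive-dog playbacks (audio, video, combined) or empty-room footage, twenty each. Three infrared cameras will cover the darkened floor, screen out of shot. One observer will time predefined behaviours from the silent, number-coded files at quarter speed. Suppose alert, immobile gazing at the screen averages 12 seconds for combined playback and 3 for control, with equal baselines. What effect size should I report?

Let's put 12 and 3 on the board and ask what else could open that gap. Deciding when a dog is alert, still and facing the screen takes judgement, so we might worry that the observer scores more generously when expecting a reaction. But the files are silent and coded, the screen is out of shot, and the behaviours are predefined. A generally generous scorer would be generous in both groups. Reflected screen light might occasionally hint at the condition, although the controls also have footage playing. To explain our result, such hints would have to produce nine extra seconds per dog, which is 36 seconds of viewing at quarter speed. Uncertain bout boundaries might plausibly contribute roughly a second or two, well short of that.

Can we score gazing at a screen we can't see? Its position is fixed, and three camera views should give us head direction well enough. We are measuring orientation rather than exact eye fixation, but that suits this behaviour and applies equally to both groups. Randomisation and equal baselines also give us no reason to adjust the gap.

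We do need to name the comparison accurately. Empty-room footage lacks a dog, movement and barking, so our contrast captures the whole playback. It doesn't isolate aggression from those other features, which limits the label without changing the number.

We should report that combined aggressive-dog playback increased alert, immobile gazing by 9 seconds per 30-second trial relative to empty-room footage. That is 40% versus 10% of the trial, a rise of 30 percentage points, or four times the control mean. We would add a confidence interval from the individual dogs' scores. A standardised effect needs the spread as well: Cohen's d is 9 divided by the pooled standard deviation, and Hedges' g is about 0.98 times that.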